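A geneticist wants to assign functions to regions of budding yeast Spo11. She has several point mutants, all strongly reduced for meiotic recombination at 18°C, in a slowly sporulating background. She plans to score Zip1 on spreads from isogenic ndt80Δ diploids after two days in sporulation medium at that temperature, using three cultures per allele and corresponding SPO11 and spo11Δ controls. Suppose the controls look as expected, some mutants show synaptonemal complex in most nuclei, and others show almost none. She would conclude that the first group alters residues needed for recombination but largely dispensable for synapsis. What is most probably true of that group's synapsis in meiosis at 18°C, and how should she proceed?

What would abundant synaptonemal complex show here? It would show that a mutant can eventually synapse while held in prophase. I need to know whether that also describes an ordinary meiosis.

Could the staining mislead me? Zip1 polycomplexes are easy to tell from linear tracks, and the spo11Δ control shows the background without breaks. Three cultures cover ordinary variation. Could two days be too short in a cold, slow strain? That might explain some negatives, but it cannot explain the positives.

So what does the arrest change? Ndt80 drives exit from pachytene and helps end double-strand break formation. Without it, that window stays open. Chromosomes that have not engaged their homologues also remain competent for breakage. A weak Spo11 could therefore keep adding breaks until most chromosomes synapse. Ndt80 normally triggers disassembly of the complex too, so synapsed nuclei now accumulate. A cell with few breaks and functional Ndt80 gives little checkpoint signal and may leave prophase long before reaching that state.

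Would the controls reveal this? I think not. Wild type synapses either way, and the null makes no breaks however long it waits. Only partly active alleles benefit. Yeast synapsis depends on recombination initiation, so her two groups could simply lie on either side of a threshold of residual activity.

What do I expect, then? The first group most probably has delayed, incomplete synapsis in normal meiosis at 18°C, which the arrest masks. I am fairly confident of this, though a true separation of function remains possible. She should hold off assigning functions to these residues. I would score Zip1 through a time course in NDT80 diploids at 18°C, staged by spindle pole body separation. I would also measure recombination in those cultures and in the arrested ones. Her conclusion would need timely, full synapsis in the same cultures where recombination stays low.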